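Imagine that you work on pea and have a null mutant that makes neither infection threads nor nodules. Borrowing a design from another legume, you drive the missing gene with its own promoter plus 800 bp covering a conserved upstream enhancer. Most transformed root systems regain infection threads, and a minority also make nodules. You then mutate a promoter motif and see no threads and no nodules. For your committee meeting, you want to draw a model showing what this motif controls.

An experienced eye goes straight to your positive control, in which only a minority of root systems make nodules. The healthy thread count hides a construct that can barely support organogenesis. With so little margin, removing even a modest input could eliminate nodules, and you would draw an essential connection where there is only a contribution.

So go back to pea genomic DNA and amplify several kilobases around the enhancer, keeping native sequence on both sides. For Lotus NIN, about 5 kb is a good choice, but neither that length nor your borrowed design is established for your gene. We do not even know whether flanks help through extra binding sites or through spacing.

Compare short and long versions against wild type, scoring the fraction of transgenic root systems with threads and with nodules separately. Then put your mutation on the version that best restores both. Use fluorescent rhizobia and sections to distinguish infected nodules from empty ones. If threads vanish but empty nodules remain, your model should show that organogenesis can proceed without the motif.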